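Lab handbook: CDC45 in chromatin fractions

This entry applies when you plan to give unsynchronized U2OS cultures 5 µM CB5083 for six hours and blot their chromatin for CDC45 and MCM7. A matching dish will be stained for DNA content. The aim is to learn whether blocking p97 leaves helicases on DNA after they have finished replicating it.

Set up a measurement of S-phase progress before you add the drug. This treatment cuts DNA synthesis and strongly delays S phase while leaving a normal-looking DNA histogram. CDC45 and ubiquitylated MCM7 will rise on chromatin, as failed unloading predicts, but some of that CDC45 probably belongs to stalled forks.

1. Seed three sets of dishes, for blots, a chase and an endpoint pulse. The last two both use EdU, so they must be separate.
2. Give the chase set 10 µM EdU for 25 minutes, wash, and add CB5083 or vehicle. Labeling first marks equivalent groups of replicating cells in both arms. This is the step that matters most, and it cannot be made up later.
3. Fix chase dishes at zero, six and about eight hours. These times give you the baseline, the match to your blot and the point when controls finish S phase.
4. Detect EdU, stain DNA, and gate on single, undivided EdU-positive cells. Labeled daughters back in G1 would make progress look smaller than it is.
5. Calculate position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak), and compare the gain from time zero between arms. This measures movement, which the total histogram hides. Expect treated cells to linger in early to mid S while controls finish.
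6. Give the endpoint set 10 µM EdU for the final 20 minutes and stain for phospho-histone H3 as well. EdU intensity per S-phase cell reports synthesis, and the phospho-H3-positive fraction counts mitoses. Both will fall.
7. To examine unloading without reduced synthesis, deplete LRR1 with 50 nM siRNA for 72 hours. In U2OS, this retains CDC45 in G2 and preserves EdU incorporation.
8. Present the chase beside the inhibitor blot, and describe the signal as CDC45 retention accompanied by delayed replication. Base the specific unloading claim on the depleted G2 cells.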